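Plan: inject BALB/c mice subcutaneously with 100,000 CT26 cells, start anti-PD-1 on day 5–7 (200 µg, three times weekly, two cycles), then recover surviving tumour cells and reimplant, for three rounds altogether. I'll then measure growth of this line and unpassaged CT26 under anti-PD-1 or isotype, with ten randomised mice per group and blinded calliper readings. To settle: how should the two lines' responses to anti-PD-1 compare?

The selected line should respond less well. Anti-PD-1 should partly slow unpassaged CT26, with considerable spread between mice, while the selected line should grow at closer to its own isotype rate.

CT26 is immunogenic and moderately sensitive to PD-1 blockade. Each round lets reinvigorated T cells remove the most vulnerable cells, so three rounds should enrich heritable traits that help the rest escape recognition or killing.

Could growth in mice and recovery alone select for resistance, perhaps through a stem-like, NANOG-high state? It could contribute, but untreated CT26 already grows readily in BALB/c mice, so immune pressure should be weaker without the antibody. Any such contribution would also push in the same direction, leaving the predicted ranking intact. An isotype-passaged line would be needed for the separate claim that the antibody caused a particular change.

For this comparison, test the line-by-treatment interaction on log tumour volumes over time, which allows for different baseline growth rates. Expect a smaller treatment effect in the selected line.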